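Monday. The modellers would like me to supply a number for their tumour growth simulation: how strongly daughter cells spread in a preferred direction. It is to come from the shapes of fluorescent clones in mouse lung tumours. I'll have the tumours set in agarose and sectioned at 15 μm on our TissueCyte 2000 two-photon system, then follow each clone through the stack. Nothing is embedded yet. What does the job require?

A quick fit could hand them a growth preference that belongs to the imaging. Stacks of agarose-embedded tumours from this machine end up as much as a few hundred microns sideways of where they began. Every long clone would inherit that lean, and I wouldn't notice while browsing, because neighbouring planes line up to about 20 μm.

Could I align on the clones? That would also erase any real common direction. I need something of known shape in the block, so I'll add fluorescent agarose spheres, about 90 μm across and a few hundred per plane. Each should keep one lateral centre through all its slices.

I'll match those centres between sections and solve for all plane offsets at once, giving uncertain centres less weight. Then I'll plot x and y against depth. If opposite sides disagree, I'll hunt for rotation, deformation or bad stitching. If they move together, I'll subtract the offsets and inspect beads I kept out of the calculation.

Straight beads won't rule out tissue moving in the gel, so a surviving lean needs independent imaging before it enters the model. I'm ordering the beads today.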